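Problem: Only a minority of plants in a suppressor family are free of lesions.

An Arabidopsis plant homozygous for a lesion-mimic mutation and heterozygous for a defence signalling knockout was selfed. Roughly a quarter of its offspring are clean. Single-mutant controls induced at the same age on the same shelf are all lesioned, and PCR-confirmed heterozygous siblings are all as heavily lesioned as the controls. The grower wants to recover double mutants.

Take the clean plants as your double mutant candidates, confirm them with routine PCR and collect their seed. Appearance becomes misleading when a single copy of a normally recessive allele suppresses lesions, as sid2 can in atips1. About three quarters of a family are then clean, and most of those are heterozygous. Here, the known heterozygotes are fully lesioned under the same conditions, so suppression is recessive for this trait and background. One clean plant in four is the expected result, and the ordinary ratio is right for planning further sowings.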